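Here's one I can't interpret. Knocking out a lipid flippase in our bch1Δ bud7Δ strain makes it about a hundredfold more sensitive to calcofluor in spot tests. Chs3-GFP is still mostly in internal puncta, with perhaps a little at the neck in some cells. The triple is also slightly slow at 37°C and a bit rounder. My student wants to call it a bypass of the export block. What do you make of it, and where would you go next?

I wouldn't call it a bypass yet. My bet is that losing the flippase weakens the wall, since rounder cells and slow growth at 37°C fit that, and Chs3 remains mostly internal. Your student could still be right, particularly if this is Drs2, which helps retain Chs3 inside the cell. Even wild type keeps much of its Chs3 in puncta, so modest export is easy to miss.

The most useful next step is to delete CHS3 in the triple. If it stays sensitive, the phenotype doesn't need Chs3 export. If resistance returns, bypass remains possible, but wall stress can itself mobilize Chs3 and raise chitin. Spot it beside wild type, chs3Δ, the double, the triple and the flippase single at 0, 10, 25, 50 and 100 µg/mL, with and without 1 M sorbitol. A hypersensitive single and osmotic rescue of the 37°C defect would favor a wall problem. On YPD, 100 µg/mL can inhibit trafficking mutants that have no extra chitin, so if the effect needs that much, try 50 on synthetic complete medium buffered to pH 7, which may show a weak bypass better.

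While that strain is being made, stain for chitin and score Chs3-GFP at the neck, blind, in about a hundred small-budded cells per strain. An apl2Δ version of the double makes a good positive control for bypass.

I'd accept the claim given Chs3-dependent sensitivity, restored chitin rings and more neck Chs3, ideally persisting on sorbitol and reversed by adding the flippase back.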